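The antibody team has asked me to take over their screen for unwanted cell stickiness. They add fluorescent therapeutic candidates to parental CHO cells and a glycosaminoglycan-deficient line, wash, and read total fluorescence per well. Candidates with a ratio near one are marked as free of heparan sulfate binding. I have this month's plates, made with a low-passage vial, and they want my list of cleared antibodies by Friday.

I must stain both lines for heparan sulfate (HS) and inspect them cell by cell, at the passage used for screening, before clearing anything. That means flow cytometry with 10E4, a viability dye and a secondary-only sample, about an hour after trypsinised cells go back into medium. If the cultures have moved on since these plates were read, I will run new plates alongside.

My concern is that HS-producing cells in the deficient line push every ratio towards one, which is our passing result. If nine cells in ten bind like the parent, only a tenth of the real difference survives. Such cells can take over a fresh stock in weeks, and extra wells would only reproduce the mistake. I don't know that this is common, but the stain will answer it for our flask.

A mixed culture means Friday slips. I would seed 0.5–1 cell per well, confirm single colonies, stain around twenty, and bank a negative clone with a positive sibling. Then I would rescreen on that pair, restaining with every batch.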